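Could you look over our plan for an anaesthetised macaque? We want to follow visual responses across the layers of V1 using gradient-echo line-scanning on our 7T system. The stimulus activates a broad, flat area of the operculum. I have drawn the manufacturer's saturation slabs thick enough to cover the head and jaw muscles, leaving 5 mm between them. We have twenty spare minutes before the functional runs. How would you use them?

I would image the line, because thick slabs have gradual edges and can leave far more than 5 mm. With phase encoding and functional timing, acquire an unsaturated reference, then reduce the gap from +6 mm, measuring half-maximum width and centre signal. Enter overlap only while enough signal remains. Some human set-ups reach 7–9 mm at +4 mm and others require overlap, so yours needs its own measurement. Keep the narrowest setting with adequate temporal SNR. Tightening drains the line itself, so reaching about 4 mm calls for custom thin, sharp inner bands with thick outer ones.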